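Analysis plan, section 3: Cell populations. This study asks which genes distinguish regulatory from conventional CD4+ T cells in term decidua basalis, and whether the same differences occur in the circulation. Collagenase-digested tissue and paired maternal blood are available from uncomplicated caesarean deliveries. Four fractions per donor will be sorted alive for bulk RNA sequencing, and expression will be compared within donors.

Decidual Tregs will be defined as CD25-high CD26-low, since requiring low CD127 omits genuine Tregs. Their comparator will be CD25-low/intermediate cells, separated by a gap and unrestricted by CD127 or PD-1. PD-1-high FOXP3-negative cells are probably conventional effectors, and removing them could make activation genes appear Treg-specific. Blood fractions will retain CD25/CD127 definitions.

Because support is limited and findings elsewhere are mixed, boundaries will be settled only after FOXP3/Helios staining of parallel aliquots from several donors. We will report purity and recovery of double-positive cells for both candidate Treg gates.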